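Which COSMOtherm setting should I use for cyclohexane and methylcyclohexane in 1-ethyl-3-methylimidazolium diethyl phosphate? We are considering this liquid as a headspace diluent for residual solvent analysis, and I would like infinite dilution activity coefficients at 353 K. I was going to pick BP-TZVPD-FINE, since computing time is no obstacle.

These predictions come from computed surface charges fed into a fitted interaction model, so costlier quantum chemistry need not improve them. In related pyrrolidinium and morpholinium diethyl phosphates, FINE overestimates cycloalkanes roughly fivefold, while BP-SVP-AM1 is closest but low. Your cation is different, and labs report mixed results, so test both alongside BP-TZVP. Find measurements for two or three cycloalkanes in your liquid or its nearest relative, and put everything on the ion-pair basis. Then go with the level whose root mean square ln(predicted/measured) is smallest.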